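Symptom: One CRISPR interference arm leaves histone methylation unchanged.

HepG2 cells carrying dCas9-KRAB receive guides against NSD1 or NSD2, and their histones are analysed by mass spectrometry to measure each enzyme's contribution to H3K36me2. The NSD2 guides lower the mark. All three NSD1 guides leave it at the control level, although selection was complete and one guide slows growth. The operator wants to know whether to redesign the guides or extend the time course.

Likely cause: There is almost no transcription to repress. NSD1 mRNA in HepG2 sits at roughly 1% of TBP or lower. Better guides and longer incubation cannot deplete an absent enzyme, and slow growth with a single guide suggests an off-target effect.

Check: Look up both genes in untreated RNA-seq, ideally from two sources. Scale the protein-coding total to one million and flag targets below about 1. Next, assay your parental stock by RT-qPCR and immunoblot, with an expressing line as the positive control and a reaction without reverse transcriptase as the negative. Use raw Ct values, because percentage repression is unreliable near background. Do this even though NSD1 knockout phenotypes have been reported in HepG2, since their basis remains unsettled.

Remedy: If NSD1 is undetectable, move its instrument time to independent NSD2 guides and study NSD1 in cells that make it. Do not report the flat mark as redundancy. Low RNA does not exclude protein, so retain the arm if a band of the right size is present and vanishes on depletion.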